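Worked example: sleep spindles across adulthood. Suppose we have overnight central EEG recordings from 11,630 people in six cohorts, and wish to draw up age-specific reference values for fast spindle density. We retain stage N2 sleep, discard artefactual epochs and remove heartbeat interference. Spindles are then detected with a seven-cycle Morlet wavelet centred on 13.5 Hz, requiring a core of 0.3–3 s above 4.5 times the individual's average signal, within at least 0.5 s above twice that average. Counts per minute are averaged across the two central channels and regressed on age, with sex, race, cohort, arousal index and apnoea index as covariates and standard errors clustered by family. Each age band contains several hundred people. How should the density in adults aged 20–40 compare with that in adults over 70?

The detector responds to bursts of activity near 13.5 Hz that stand out from a person's own average. A lower count could therefore mean fewer spindles, weaker or shorter spindles, or a higher background. The useful question is what would be seen if spindle activity did not change with age at all.

Uniform attenuation of the EEG by the skull or scalp would scale both bursts and threshold, leaving the count about the same. Heartbeat interference could raise the threshold and hide spindles, but it has been removed. Muscle activity and fragmented sleep could do something similar in older people, although restriction to clean N2 and adjustment for arousals and apnoea should leave only a modest residue. Without a real change, the age curve should be fairly flat.

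The choice of algorithm is the more substantial concern. Different thresholds can change absolute counts severalfold, and the duration rule will miss some of the shorter, weaker spindles of old age. To overturn the comparison, however, the method would have to create the entire age difference. That is unlikely, because the decline is also evident to visual scoring and in the sigma spectral peak. The relative threshold may even understate it, since abundant spindles in young adults raise their own threshold. Small age-related shifts in frequency are tolerated by a seven-cycle wavelet, whose response spans a few hertz.

Adults aged 20–40 should therefore have clearly higher fast spindle density than adults over 70. Rough expectations are a little over two per minute of N2 in the younger group and one to one and a half in the older, a reduction of around a third to a half, with considerable overlap between individuals. The decline reflects real ageing of spindle activity, while the numerical reference values apply to this detector and montage.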